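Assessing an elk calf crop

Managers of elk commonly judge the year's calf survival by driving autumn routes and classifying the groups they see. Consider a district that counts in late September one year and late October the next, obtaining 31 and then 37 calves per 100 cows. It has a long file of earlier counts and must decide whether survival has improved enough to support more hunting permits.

A roadside ratio reflects both how many calves are alive and which cows are in view. In caribou, observed ratios can rise over autumn while calves continue to die, perhaps because mothers return to large groups after other females. The explanation is untested and may not carry over to elk, but the October count cannot simply be assumed to understate the improvement.

The district should measure the seasonal trend in its own records:

ratio = intercept + b × day of year + c × year

Give each herd a random intercept and analyse periods of increase and decrease separately. If counts have moved steadily later over the years, the two effects may be inseparable. Otherwise, select a reference day inside the sampled season and compute:

adjusted ratio = observed ratio − b × (survey day − reference day)

Recalculate with the upper and lower confidence limits of b, even when they span zero, and allow for sampling error in both counts. Here, a slope of just 0.2 calves per 100 cows per day would erase the gain. If that slope is plausible, these counts do not establish better survival.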